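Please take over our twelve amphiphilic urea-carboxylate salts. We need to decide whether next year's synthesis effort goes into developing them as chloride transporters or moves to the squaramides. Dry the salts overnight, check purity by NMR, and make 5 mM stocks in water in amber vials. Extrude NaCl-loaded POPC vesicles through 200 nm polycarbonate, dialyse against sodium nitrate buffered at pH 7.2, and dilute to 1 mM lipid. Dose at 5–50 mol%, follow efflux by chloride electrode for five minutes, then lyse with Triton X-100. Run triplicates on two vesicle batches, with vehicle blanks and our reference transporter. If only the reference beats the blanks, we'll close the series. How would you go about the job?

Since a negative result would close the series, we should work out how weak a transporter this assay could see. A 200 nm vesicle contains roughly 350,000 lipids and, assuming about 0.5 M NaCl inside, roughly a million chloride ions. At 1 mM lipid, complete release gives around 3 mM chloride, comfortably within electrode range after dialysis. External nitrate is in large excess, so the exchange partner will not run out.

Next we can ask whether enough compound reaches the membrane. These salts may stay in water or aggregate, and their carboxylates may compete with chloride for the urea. Competition for the urea would be a real weakness of the molecules, but could aggregation be something we cause by the way we make the stocks? Each salt has a hydrophobic portion, a hydrogen-bond donor and a strong acceptor, and it will sit at 5 mM in water before meeting any lipid. It could assemble there even if the liquid looks clear. Loose micelles should fall apart on dilution, whereas tightly packed assemblies might release almost nothing in five minutes, and raising the dose would only add more of them.

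All twelve share this architecture, so they could fail together. The purity check would pass, the blanks would be flat, and the reference would prove only that the vesicles and electrode work. Aqueous stocks serve well enough for some compounds and assays, so we have to check ours with a solvent that discourages self-association.

I would run the screen with parallel 5 mM stocks in neat DMSO, added directly to the stirred vesicles. We would start at 10 mol%, about 2% DMSO, and increase the dose as far as matched solvent blanks stay free of leakage, comparing with water stocks on the same vesicle batch. We should move to the squaramides only if the salts are also inactive from DMSO.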